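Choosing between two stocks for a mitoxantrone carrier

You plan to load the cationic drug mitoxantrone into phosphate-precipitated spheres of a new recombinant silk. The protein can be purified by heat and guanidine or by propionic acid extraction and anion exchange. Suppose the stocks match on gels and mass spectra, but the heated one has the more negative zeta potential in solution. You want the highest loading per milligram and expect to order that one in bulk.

The charge reading comes from dissolved protein, whereas the drug will meet assembled spheres. With MS2(9x) silk, assembly reverses the ranking: acid-purified protein is less negative in solution, yet its spheres are about twice as negative and load about 1.7 times as much doxorubicin. Gels and mass spectra give no warning. This is known for one batch of that silk, with loading in water by one recipe, so for your silk and drug it is a reason to check before ordering.

1. Obtain a little of each stock, and test for nucleic acid by A260/A280 or a dye. Different packing is the likely cause of the reversal, but the acid route omits DNase, and residual nucleic acid could also supply charge and bind drug.

2. If the acid stock is contaminated, try nuclease and remove the fragments. Carry treated and untreated portions forward to learn whether any advantage survives cleanup.

3. Add one volume of each stock at 10 mg/ml to ten volumes of 2 M potassium phosphate, pH 8. Leave for 2 hours at room temperature.

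4. Split each suspension and dialyze overnight, against water for loading and against 10 mM NaCl for zeta potential. Sphere charge is a fair first guide within one silk, though it may not rank different silks.

5. Measure uptake, which is the deciding test. Incubate 1 mg of spheres overnight in 1 ml of 25 µg/ml aqueous mitoxantrone. Pellet them and assay the supernatant against standards. Loading equals (starting concentration − supernatant concentration) × volume / sphere mass.

6. Run a separate release assay, because uptake does not tell you how the drug will come out.

Place the bulk order for whichever clean stock puts more mitoxantrone into its finished spheres.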